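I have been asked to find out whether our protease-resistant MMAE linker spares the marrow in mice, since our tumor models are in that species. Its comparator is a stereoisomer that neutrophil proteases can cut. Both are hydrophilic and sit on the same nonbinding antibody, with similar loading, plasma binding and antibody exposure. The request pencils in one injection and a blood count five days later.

That bleed would mostly reflect hydrophobicity, which these linkers share. Harm from cleavage appears to build slowly, so I could get a tie even if resistance helps. I need four weekly injections of each conjugate, alongside vehicle. My deciding comparison will be neutrophils and reticulocytes before dosing on day 22 and on day 29, backed by terminal marrow histology. The timing comes from limited rat evidence, so I will confirm a tolerable mouse dose, check linker stability in mouse plasma, and bleed on day 8 to see whether separation really comes late.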